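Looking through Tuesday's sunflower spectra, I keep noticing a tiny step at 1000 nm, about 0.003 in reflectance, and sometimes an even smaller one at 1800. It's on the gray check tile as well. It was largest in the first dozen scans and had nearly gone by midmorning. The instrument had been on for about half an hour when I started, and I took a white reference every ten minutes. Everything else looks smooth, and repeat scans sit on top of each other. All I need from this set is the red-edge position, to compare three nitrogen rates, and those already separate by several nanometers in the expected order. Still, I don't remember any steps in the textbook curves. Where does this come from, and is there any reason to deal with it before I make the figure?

Those steps are the joins between the instrument's three detectors, and there's no need to correct them for your figure. A silicon detector covers wavelengths up to about 1000 nm, and two infrared detectors meet near 1800 nm. Their sensitivities drift slightly differently as the instrument warms, leaving a small mismatch between white references. That fits your steps appearing on the tile and fading by midmorning. Published curves have often had them corrected out.

A step of 0.003 is small and quite normal. The red edge, at roughly 680 to 750 nm, lies entirely within the first detector, and its position is essentially unaffected by a small offset or scaling. This won't explain treatment differences of several nanometers, so keep the early scans and go ahead.

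If you show full spectra and the step is visible, apply a splice correction to a copy, using ViewSpec Pro for ASD files or spliceCorrection in the R package prospectr, and mention it in the methods. Otherwise, plotting 650 to 800 nm will show the nitrogen effect better anyway.

Next time, an hour or more of warmup should shrink the steps, so switch on before you set up everything else.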